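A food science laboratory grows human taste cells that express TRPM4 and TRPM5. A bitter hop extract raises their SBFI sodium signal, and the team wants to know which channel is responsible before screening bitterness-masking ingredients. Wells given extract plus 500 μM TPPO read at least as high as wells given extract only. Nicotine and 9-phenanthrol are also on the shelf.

1. Is TRPM5 excluded? No. In HGT-1 gastric cells, this TPPO dose raises the signal unaided and roughly doubles caffeine's largely TRPM5-dependent response. Taste cells may differ, so test TPPO without extract.

2. Would the other compounds settle it? Probably not. Nicotine can lower resting sodium, imitating inhibition, while 9-phenanthrol's spectrum overlaps the dye's.

3. What should decide the matter? Silence each channel separately and confirm by qPCR. Measure the extract's fractional rise over vehicle in every group. A consistently smaller rise than in mock and non-targeting controls implicates that channel.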